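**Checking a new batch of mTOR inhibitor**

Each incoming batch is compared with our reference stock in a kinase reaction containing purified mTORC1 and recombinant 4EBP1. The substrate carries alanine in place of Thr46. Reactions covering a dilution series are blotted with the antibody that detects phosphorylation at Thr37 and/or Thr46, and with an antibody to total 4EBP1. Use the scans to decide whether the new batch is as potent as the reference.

1. Confirm the substrate from its label. With both threonines present, this antibody pools single and double forms, whose opposing changes can hide inhibition. Our substrate cannot be phosphorylated at position 46, so the band reports Thr37 alone and needs no separation by mass.
2. Measure unsaturated bands and divide by total 4EBP1, because loading varies between lanes.
3. Express the ratios relative to vehicle and compare the batches' inhibition curves. Treat a reproducibly stronger band at matched concentrations as weaker inhibition, since no second form can be sustaining the signal.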